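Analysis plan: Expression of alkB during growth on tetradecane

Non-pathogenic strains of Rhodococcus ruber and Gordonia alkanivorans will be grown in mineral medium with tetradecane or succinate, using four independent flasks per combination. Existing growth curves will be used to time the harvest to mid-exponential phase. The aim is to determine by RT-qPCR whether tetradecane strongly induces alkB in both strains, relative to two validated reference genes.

Cells will be lysed in 40 mg/mL lysozyme at 37 °C for one hour, without detergent, using 100 µL per 10 mg of drained wet pellet. This high dose reliably opens both genera despite their mycolic acid envelope. Each digest will then receive kit lysis buffer and be purified on a silica column, which should nearly always yield intact RNA. Steel bead beating and TRIzol extraction of the digest are excluded because both usually give degraded RNA or none. As outside validation is limited, integrity will first be confirmed on gels for each strain and substrate.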